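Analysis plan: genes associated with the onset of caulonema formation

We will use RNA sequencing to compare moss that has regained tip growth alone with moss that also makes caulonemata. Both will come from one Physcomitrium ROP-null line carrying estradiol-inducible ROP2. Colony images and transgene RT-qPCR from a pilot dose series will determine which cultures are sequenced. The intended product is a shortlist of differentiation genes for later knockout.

Conventionally, samples would come from tenfold dilutions, but both transitions could fall within one step, confounding differentiation with tip growth. Because these states can lie twofold apart below 1 nM, our pilot will use 0, 0.02, 0.07, 0.2, 0.4, 0.6, 0.9 and 5 nM, plus 1 µM. Sensitivity varies by line, so any added expression or rescue at 1 µM will prompt titration between 1 nM and 1 µM. We will sequence tip-growing cultures at adjacent doses flanking the first caulonemata, selected by microscopy because RT-qPCR may not resolve them.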